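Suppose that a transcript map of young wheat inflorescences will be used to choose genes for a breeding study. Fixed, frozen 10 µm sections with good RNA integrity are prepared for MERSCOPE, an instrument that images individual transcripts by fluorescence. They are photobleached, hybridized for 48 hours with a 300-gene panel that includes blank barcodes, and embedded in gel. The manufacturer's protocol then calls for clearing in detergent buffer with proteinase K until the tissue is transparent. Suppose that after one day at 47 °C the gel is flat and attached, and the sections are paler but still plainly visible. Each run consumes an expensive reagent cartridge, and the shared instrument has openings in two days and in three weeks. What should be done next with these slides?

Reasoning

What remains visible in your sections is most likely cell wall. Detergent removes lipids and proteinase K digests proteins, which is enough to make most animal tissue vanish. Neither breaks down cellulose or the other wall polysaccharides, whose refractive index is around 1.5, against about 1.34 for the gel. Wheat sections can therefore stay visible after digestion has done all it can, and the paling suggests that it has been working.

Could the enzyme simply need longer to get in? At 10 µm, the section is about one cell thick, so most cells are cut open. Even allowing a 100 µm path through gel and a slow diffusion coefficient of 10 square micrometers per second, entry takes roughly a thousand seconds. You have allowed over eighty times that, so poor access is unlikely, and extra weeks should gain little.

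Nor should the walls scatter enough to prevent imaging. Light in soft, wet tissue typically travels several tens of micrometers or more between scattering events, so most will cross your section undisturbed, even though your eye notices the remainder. If appearance cannot tell you that a slide is ready, what can? The instrument must pick out faint fluorescent spots, and wall phenolics can glow. Young tissue has little lignin and you have already photobleached, but neither fact shows how much background remains now. Your blank barcodes would report trouble only after the cartridge was spent, whereas a look under a fluorescence microscope costs minutes. If the walls are bright, more bleaching is the sensible response, since protease will not remove phenolics. Waiting three weeks would leave them in place too, while giving the gel more time to lift.

Book the opening in two days, and hold the slides at 37 °C in clearing buffer without enzyme. On the day, check autofluorescence before staining and photobleach for another three hours if it is high. Then confirm that DAPI-stained nuclei stand out from the background, and load even if the tissue is still visible. I am fairly confident that slides passing those two checks will image well.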